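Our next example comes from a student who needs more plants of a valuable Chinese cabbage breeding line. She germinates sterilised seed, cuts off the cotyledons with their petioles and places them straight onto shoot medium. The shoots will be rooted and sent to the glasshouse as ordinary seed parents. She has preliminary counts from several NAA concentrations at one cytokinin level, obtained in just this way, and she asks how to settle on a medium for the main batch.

Most of you would pick the concentration that gives the most healthy shoots per explant, confirm it and scale up. That is the right answer here.

Recall when such counts mislead us. If explants are going to be inoculated with Agrobacterium, infection can take away about half their shoots and raise the NAA level they need. We then tune the medium on infected tissue and germinate the donor seed on 50 µM tenoxicam, since giving it later does not help. Even there the evidence is modest, and we check against a solvent control.

But follow her cotyledons. They go directly from the seedling to the shoot medium, and no bacteria are involved. Her test tissue has the same history as her production tissue, so she has no infection loss to recover and no reason to add the drug or an extra allowance of auxin.

So let us do the ordinary job properly. First, she germinates sterilised seed on her normal medium. Second, she cuts cotyledons from seedlings of the same age, keeping the petiole and excluding the shoot tip, which would grow out and be mistaken for regeneration. Third, she distributes them at random among her most promising NAA concentration and its neighbours, with cytokinin and everything else held steady, using replicate plates of about ten explants. Fourth, she grows them under the conditions planned for the main batch, for which 25 °C and 14 hours of light are reasonable.

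Fifth, at 25–30 days, she divides total shoots by explants for each plate, and looks at the spread between plates as well as the average. She also notes whether the shoots are sturdy enough to root. Finally, she prepares the main batch with the best medium, roots the shoots and hardens them off. Her counts can be taken at face value.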